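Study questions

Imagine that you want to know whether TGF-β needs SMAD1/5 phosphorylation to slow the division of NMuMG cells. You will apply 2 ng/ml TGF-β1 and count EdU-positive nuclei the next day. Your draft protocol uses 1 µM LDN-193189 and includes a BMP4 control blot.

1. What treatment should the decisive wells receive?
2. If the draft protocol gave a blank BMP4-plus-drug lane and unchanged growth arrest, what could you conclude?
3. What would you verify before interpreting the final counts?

Answer 1. Add 0.125 µM SB-431542 to the 1 µM LDN-193189. In NMuMG cells at this ligand dose, the two together leave no detectable TGF-β-induced phospho-SMAD1/5, yet most SMAD2 phosphorylation continues. The small amount of SB-431542 matters, because 10 µM would eliminate both arms and tell you nothing about their separate roles.

Answer 2. You could conclude that the drug blocks BMP4 signaling to SMAD1/5, but you could not call SMAD1/5 unnecessary for arrest. TGF-β acts through TGFBR1, which activates ACVR1 to phosphorylate SMAD1/5, and LDN-193189 alone suppresses that phosphorylation only partly in these cells. What is left might be enough to slow division.

Answer 3. Blot sister wells about an hour after adding TGF-β1, when phospho-SMAD1/5 is highest. Look for loss of its induction under the two drugs, with phospho-SMAD2 retained. Then compare EdU counts with and without TGF-β1 in each treatment. If arrest is undiminished under the combination, report that it proceeds without detectable induced SMAD1/5 phosphorylation.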